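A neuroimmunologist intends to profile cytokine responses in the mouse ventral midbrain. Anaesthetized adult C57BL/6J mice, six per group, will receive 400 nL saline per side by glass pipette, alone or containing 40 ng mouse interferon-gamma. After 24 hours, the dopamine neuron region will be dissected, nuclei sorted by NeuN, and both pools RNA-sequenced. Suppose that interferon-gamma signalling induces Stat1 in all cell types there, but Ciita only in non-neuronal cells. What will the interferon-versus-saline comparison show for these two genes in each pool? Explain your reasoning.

My first thought concerns the dose, since 40 ng in 400 nL is 100 micrograms per millilitre at the pipette tip, far above receptor saturation. Could it injure dopamine neurons enough to change the comparison? Interferon-gamma can harm them with sustained exposure, but extensive death within 24 hours of one injection seems unlikely. Even losing some would leave many responsive neurons, and their loss would not switch on Ciita in the survivors. The anaesthetic, saline and pipette wound are shared by both groups, so they mainly set the baseline.

Then I consider what the NeuN antibody actually separates. Some nigral dopamine neurons stain weakly and will fall into the negative pool. That slightly dilutes the non-neuronal Ciita signal, but they would have to overwhelm the abundant glial nuclei to hide it. Stat1 is induced on either side of the gate, so its direction is unaffected.

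Homogenization and sorting can also carry material the other way, as free glial RNA or glial nuclei stuck to neuronal ones. Because neuronal Ciita starts near zero, even slight carryover could produce a noticeable fold change. With ordinary singlet gating, however, I would expect roughly a few percent or less of the level in the negative pool. Comparing absolute normalized counts alongside glial markers would identify such a trace, and it would not resemble comparable induction in both pools.

I expect Stat1 to rise clearly with interferon in both the NeuN-positive and NeuN-negative pools, though not necessarily by the same factor. Ciita should rise strongly in the NeuN-negative pool and stay essentially at background in the NeuN-positive pool. The neuronal Stat1 response would show that neurons received the signal, so their lack of Ciita induction reflects a cell-type difference in the response.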